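Dear colleague,

A smear on a blot can depend on an enzyme that cannot work. In test-tube reactions with a shortened ligase, HUWE1, ubiquitin chains can appear when an incapable carrier protein is added, and vanish when it is omitted. Nobody knows how it helps, but omission makes it look active.

Fly researchers meet something similar. Overproducing a protein in clock cells can shift activity between day and night, yet unrelated proteins can too, possibly through the burden of making them. Parental controls bear no such burden. Both comparisons remove a whole protein to test one of its properties.

Now to your plan.

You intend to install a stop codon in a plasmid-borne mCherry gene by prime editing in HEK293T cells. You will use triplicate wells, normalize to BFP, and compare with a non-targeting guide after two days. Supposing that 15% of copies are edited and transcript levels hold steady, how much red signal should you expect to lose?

Your non-targeting wells resemble the omitted carrier and the parental flies, because they lack both the editor's writing and its presence at the gene. Expect a loss that may well exceed 15%, and would flatter your pegRNA.

A nickase directed to a reporter can modestly reduce its protein with no edit and no fall in mRNA. The mechanism is unknown. If that background were, hypothetically, 20% and the effects multiplied, you would lose 1 − 0.85 × 0.80, or 32%.

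To find your own background, transfect a third group with the same pegRNA and Cas9 H840A nickase lacking reverse transcriptase. Collect DNA alongside the 48-hour fluorescence readings, deep-sequence the target, and quote the fraction of aligned reads with exactly your edit.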